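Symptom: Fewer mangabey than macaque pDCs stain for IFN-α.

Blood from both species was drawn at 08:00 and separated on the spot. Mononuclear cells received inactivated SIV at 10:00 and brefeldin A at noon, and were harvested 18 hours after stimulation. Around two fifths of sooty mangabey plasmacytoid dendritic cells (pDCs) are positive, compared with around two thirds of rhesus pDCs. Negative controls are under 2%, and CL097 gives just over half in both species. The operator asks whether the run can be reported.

Assessment: A falsely low mangabey value arises when secretion continues for many hours before it is blocked. The mangabey burst fades early, so its product has largely left the cells by the time a late inhibitor takes effect. Blood left standing may also respond poorly, though support for that is limited.

Neither applies to this run. Noon was 2 hours after stimulation, when induction is strong in both species, and the blood was processed without a wait. The controls behave properly, and a somewhat smaller positive fraction in mangabeys is normal under these conditions.

Action: Accept the run and analyze it as usual. There is no reason to repeat it on a different schedule. Gate live, lineage-negative, HLA-DR-positive, CD11c-negative, CD123-positive cells, and give each animal's IFN-α-positive percentage beside its controls. Plot individuals, since mangabeys vary widely. State that both species respond to the virus, with a lower proportion of positive pDCs in these mangabeys. As with any single overnight measurement, make no claim about how long production lasted.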